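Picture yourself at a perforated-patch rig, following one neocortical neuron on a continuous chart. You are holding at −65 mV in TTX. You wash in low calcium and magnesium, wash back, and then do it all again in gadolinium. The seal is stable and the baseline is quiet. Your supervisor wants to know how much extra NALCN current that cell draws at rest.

You'll be tempted to subtract the two deflections and go home. But dropping divalents may turn on an outward current too, and gadolinium blocks that as well. Near rest the two can cancel, however good your recording is.

So interrupt the chart. In all four solutions, give 50 millisecond steps from −100 to −50 mV, with leak subtraction off, and read the last five milliseconds. Take low minus normal, then subtract the same difference in gadolinium.

Does the plot run straight toward zero at 0 mV? Then your chart was fine, which is possible, since the outward current rests on thin evidence. Does it reverse much earlier? Then go to −100 mV, where interference seems least. Check that current over voltage has leveled off there. If it hasn't, you have no answer yet, so try stepping lower. If it has, multiply the current by the driving force ratio, 65 over 100.

Please don't write “at most” before that number. You assumed Ohm's law, and in cell lines NALCN can lose conductance as you hyperpolarize. You might be nearly threefold low, or high if gadolinium blocks something else.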